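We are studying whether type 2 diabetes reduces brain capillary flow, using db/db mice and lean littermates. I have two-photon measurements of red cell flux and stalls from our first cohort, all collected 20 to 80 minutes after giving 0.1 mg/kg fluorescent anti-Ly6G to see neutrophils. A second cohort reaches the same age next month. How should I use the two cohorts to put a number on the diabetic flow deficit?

Your most valuable measurement will be flow in the second cohort before it receives any antibody. In amyloid mice, even a non-depleting labelling dose of anti-Ly6G can raise cerebral flow, probably by making neutrophils less adhesive. Healthy controls have few stalls to release, so dosing everyone equally can still hide part of a deficit. That evidence is slim, and findings vary among labs. In diabetes the bias is plausible if neutrophils stall, but you need to test it.

1. Label only the plasma and record resting flux in both groups. Report this comparison as the diabetic deficit.
2. Count baseline stalls from the dark cell shadows that stay still in the plasma.
3. Assign mice of each genotype to your usual anti-Ly6G dose or to vehicle or isotype. Use the label to identify stalled cells, remembering that it may already have made stalls fewer and shorter.
4. Follow the same vessels through 80 minutes. Calculate the fractional rise over your 20 to 80 minute window, allowing for drift in the control injections. Call it a in diabetic mice and w in lean mice, and test the genotype-by-treatment interaction.
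5. Calculate the first cohort's observed deficit, d = 1 − diabetic flux/lean flux. Its untreated deficit is approximately 1 − (1 − d)(1 + w)/(1 + a). If, for illustration, d were 0.08, a were 0.12 and w were zero, the answer would be about 18%.
6. Carry through the uncertainty in all three inputs, for example by bootstrapping over mice, and check the answer against step 1.

If both rises are close to zero with narrow intervals, your original estimate needs little adjustment. If you cannot calibrate, report it as the deficit after anti-Ly6G, and explain that it probably understates the untreated deficit if neutrophil stalling contributes. Do not import a correction from amyloid mice.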